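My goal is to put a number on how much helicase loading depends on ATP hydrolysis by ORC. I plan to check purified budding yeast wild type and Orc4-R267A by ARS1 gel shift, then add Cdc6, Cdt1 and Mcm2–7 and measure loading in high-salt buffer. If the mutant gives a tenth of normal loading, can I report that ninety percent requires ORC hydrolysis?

That figure would charge hydrolysis with a loss that may partly reflect poor origin binding. In gel shifts the mutant lacks the roughly sevenfold stimulation by ATP, although binding does not need hydrolysis. Wild type with ATPγS binds about normally and is the default for binding alone. It cannot settle your loading question, because it also inhibits Cdc6 and Mcm2–7.

First compare identically handled mutant and wild type, with and without ATP, beside wild type with ATPγS. Use your own buffer, subsaturating ORC and no loading proteins. Calculate shifted/(shifted + free) from the single-ORC band, and normalise to wild type with ATP on that gel. The mutant is a reliable stand-in only where it matches that reference.

Then titrate ORC and salt in the loading reaction, where 250–350 mM potassium glutamate is workable. Expect anything from just over half of wild-type loading down to a twentieth, with high salt being worst.

Report loading alongside binding as effects of the mutation, and drop the claim that ninety percent requires hydrolysis.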